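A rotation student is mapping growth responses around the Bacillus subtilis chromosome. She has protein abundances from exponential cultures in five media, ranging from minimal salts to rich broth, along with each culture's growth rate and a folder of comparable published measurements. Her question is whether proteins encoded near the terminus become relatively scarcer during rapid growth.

Any experiment yields a slope that mixes the general response, its own media's effects and measurement error. The last two can overturn signs and conceal chromosome-wide patterns.

She should therefore regress log copy fraction on growth rate within every suitable study, obtaining slopes k and standard errors SE. Assuming independent Gaussian errors, the likeliest shared slope K minimizes Σ(k − K)²/SE². Differentiating gives K = Σ(k/SE²)/Σ(1/SE²).

Averaging leaves some noise, so she should recompute K from about 100 random selections of conditions at several sizes. A correlation with position that has not leveled off probably understates the relationship.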